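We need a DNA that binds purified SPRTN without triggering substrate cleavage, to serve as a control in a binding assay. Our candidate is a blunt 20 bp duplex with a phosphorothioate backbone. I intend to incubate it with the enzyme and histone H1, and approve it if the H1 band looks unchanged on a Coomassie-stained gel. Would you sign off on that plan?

First search for a released peptide. Ordinary duplexes this short make SPRTN snip roughly 2 kDa off labelled H1's C-terminus. Your modified DNA might too, and the stained band could look unchanged, though neither is established.

Use H1 bearing Cy5 at its C-terminal tip, with free dye removed. Include no-DNA and inactive-enzyme controls, plus an overhang duplex as a positive. Try a Tris-Tricine gel, retain the front, and scan complete lanes before staining. Approve the candidate for H1 only if the positive works and your DNA yields no product above the negative controls, however tiny.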